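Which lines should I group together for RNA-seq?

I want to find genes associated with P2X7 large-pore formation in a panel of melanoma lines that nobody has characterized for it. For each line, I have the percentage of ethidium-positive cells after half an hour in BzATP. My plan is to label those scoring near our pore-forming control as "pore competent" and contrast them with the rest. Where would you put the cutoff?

**Best answer:** No ethidium cutoff can establish those groups. Cells with restricted permeability can reach the control's percentage while excluding larger molecules, so your "competent" group could mix two phenotypes and blur the expression contrast.

Before sequencing, film ethidium and the larger TO-PRO-3 in parallel wells of every line and the control, using vehicle, BzATP, and BzATP with a selective antagonist. Compare onset times, which endpoints conceal. Label a line competent only if it shows antagonist-sensitive entry of both dyes. Provided the control admits both, put ethidium-only lines in their own group.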